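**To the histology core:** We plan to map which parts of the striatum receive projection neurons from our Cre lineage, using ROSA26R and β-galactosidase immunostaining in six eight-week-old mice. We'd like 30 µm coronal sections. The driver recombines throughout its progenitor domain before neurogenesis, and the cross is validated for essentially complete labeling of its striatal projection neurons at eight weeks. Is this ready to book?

**Reply:** Your map will give meaning to empty areas as well as stained ones. That can mislead when ancestors escape marking or their descendants stop displaying the mark, since either makes an occupied area look vacant.

With ROSA26R, this normally means checking Cre timing and efficiency, then cross-checking important blanks with a neuronal reporter. Labs report differing completeness, and some neurons appear to go unlabeled in Fgf8-CreER and Fgf17-CreER lineages, for reasons unknown.

Your driver, however, acts early and throughout the domain, and your validation covers the very cell type and age that you will score. That is the check, and a second reporter would only repeat it. Go ahead and send the six brains. We'll cut and stain as requested, and you can report stained areas as receiving cells and blank ones as having no projection neuron contribution detected with this cross at eight weeks.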